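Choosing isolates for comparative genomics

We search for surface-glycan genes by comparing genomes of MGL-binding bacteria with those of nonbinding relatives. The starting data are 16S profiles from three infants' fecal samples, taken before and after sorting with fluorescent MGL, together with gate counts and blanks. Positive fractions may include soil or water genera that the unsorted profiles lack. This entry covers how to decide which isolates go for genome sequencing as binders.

1. Rank variants found in all three inputs and exceeding 0.1% in two or more. Average f × p / u across infants, where f is the positive event fraction and p and u are sorted and input abundances. Only measured denominators give meaningful scores.

2. Keep an unscored sheet of variants missing from inputs but repeatedly recovered in positive fractions. Retain soil and water genera. Rare residents and stray cells can both be sorted through real binding, so deleting them could remove the very genes you seek.

3. Downgrade entries seen at similar levels in reagent blanks, sheath fluid or negative fractions of equal cell count, because background DNA recurs too.

4. Culture from both sheets, testing every species that a chosen variant matches. Close relatives can differ, and only testing will show how productive either sheet is.

5. Titrate MGL, including the sorting concentration, beside unstained and antibody-only controls. Sequence an isolate as a binder only if 100 mM GalNAc and 10 mM EGTA each reduce staining.

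6. Label negatives provisionally, since glycans depend on strain and medium. Claim infant carriage of unscored species only with independent evidence.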